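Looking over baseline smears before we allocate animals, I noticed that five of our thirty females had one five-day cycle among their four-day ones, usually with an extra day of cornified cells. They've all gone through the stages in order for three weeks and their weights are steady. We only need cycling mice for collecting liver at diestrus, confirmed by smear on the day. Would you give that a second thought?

No, I'd keep all thirty and allocate them as planned. Normal mouse cycles last four to five days, and an occasional extra day of cornified cells is common in healthy females. Since you're confirming diestrus by smear on the day, the most it should mean is that an occasional mouse is ready a day later than predicted.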